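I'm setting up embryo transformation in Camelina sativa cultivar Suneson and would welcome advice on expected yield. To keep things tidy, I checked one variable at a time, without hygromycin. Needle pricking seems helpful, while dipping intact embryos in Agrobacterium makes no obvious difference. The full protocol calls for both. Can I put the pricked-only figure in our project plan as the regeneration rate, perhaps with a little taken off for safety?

You still need to measure the two together. Inoculation can leave intact camelina embryos unaffected yet give pricked ones over twice as many shoots, so your figure could be much too low.

Repeat your treatments alongside untreated embryos and the combination, with at least three dishes of 20 each. Include pricked embryos taken through a bacteria-free inoculation too. The stimulation is not well established, and it could come from the medium or handling.

For the combination, pre-culture mid-walking-stick embryos for three days and prick each hypocotyl three to five times with a 0.3 mm needle. Immediately immerse them in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot. Co-cultivate in darkness for 48 hours at 21°C.

Give every group four weeks of initiation, two of elongation, and four of rooting, with 150 mg/L Timentin and no hygromycin. Put the combination's shoots per starting embryo in your plan. Estimate transgenic recovery separately, since you cannot assume this gain under selection.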